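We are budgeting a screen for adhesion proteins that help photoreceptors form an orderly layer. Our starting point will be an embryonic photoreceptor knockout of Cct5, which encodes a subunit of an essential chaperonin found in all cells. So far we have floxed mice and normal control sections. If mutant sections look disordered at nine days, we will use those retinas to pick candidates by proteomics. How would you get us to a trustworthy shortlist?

Most people would borrow the nearest Crx-Cre and profile any whorled retinas. However, the 12-kb promoter line also recombines in pigment epithelium and outside the eye, so your candidates could reflect injured neighbors or a sick animal. Use the 219-kb BAC-Crx-Cre, confirm with a reporter that it spares the epithelium, and inspect day 9 sections before paying for proteomics. You may find normal layers and growth with failed outer segments, in which case redirect the screen toward outer segment assembly. The precedent is narrow, so let your own sections decide.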